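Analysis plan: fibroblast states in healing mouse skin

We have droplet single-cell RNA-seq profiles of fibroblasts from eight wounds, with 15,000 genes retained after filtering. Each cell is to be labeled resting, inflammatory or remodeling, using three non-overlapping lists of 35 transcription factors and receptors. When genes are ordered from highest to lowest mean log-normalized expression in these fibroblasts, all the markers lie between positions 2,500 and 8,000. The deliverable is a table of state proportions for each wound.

We will use standard Scanpy `score_genes` scoring and give each fibroblast the label with the highest score.

That rule becomes unreliable for related states when markers fall in the highest of the 25 expression bins. The bin covers such a wide range that controls match its genes poorly, so each list acquires an offset that can decide the label. Adjusted Neighborhood Scoring, which matches controls closely to each marker's mean, prevents this. Here, however, the top bin holds roughly 600 genes, and our most abundant marker ranks no higher than 2,500. Every marker sits in a narrow bin and will already receive controls of similar expression.

The analysis will proceed as follows.

1. We will combine the fibroblasts from all eight wounds in one log-normalized object, keeping all 15,000 genes. Scoring wounds separately would change the controls and amplify batch differences.
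2. We will run `score_genes` once per list, with 25 bins and a fixed random seed. Each cell's score is its mean marker expression minus its mean control expression.
3. We will assign each cell to the state with the largest of its three scores.
4. As routine quality control, we will confirm that each score averages near zero across the pooled cells, and plot all three within independently derived clusters.
5. We will count the labels in each wound and divide by that wound's fibroblast total.

The continuous scores will accompany the table, because a hard label conceals cells that are moving between states. We will describe the assignments as relative to this pooled population, since scores depend on which cells are included and cannot by themselves establish that a state is present. If the scores barely distinguish the cells, we will revisit how informative the marker lists are.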